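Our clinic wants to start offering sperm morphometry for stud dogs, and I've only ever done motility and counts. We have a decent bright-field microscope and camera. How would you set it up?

I'd start with stained smears and the free Fiji software. Use a 100× oil objective, calibrate with a stage micrometer, and keep the camera settings fixed.

Collect the sperm-rich fraction and dilute it to roughly 50 million per mL in warm saline. Smear 5 to 10 µL, air-dry, and stain with Diff-Quik, allowing about five minutes in each solution. Make a spare slide. Spermac is better if you also want acrosome detail, but stick to one method because stains alter head size.

Measure head length, width, area and perimeter on at least 100 flat, separate cells per dog, chosen systematically. Expect heads around 6 to 7 µm long and 3.5 to 4.5 µm wide. Trace midpieces and tails by hand if wanted. Before launching, have two people measure the same slides blind, aiming to agree within about 5%, and collect baseline values from 20 or so proven studs. A commercial CASA morphometry module only pays off at high volume.

Offer it alongside conventional morphology, scoring 200 cells for head, midpiece and tail defects, with about 70% or more normal as a usual benchmark. That tells breeders more, since morphometry has no well-validated fertility cut-offs in dogs. Retest a poor result after about two months, one full round of sperm production, before judging the dog.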